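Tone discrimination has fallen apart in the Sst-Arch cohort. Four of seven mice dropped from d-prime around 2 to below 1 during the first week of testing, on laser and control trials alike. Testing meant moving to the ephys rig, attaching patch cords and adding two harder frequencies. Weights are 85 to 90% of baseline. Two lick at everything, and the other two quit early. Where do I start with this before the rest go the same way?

Most likely too much changed at once, since control trials suffer too. Pause testing and put the four back on the easy tones in the training rig, untethered. Recovery within two sessions implicates the transition. Otherwise, check their health and water intake.

Meanwhile, calibrate the ephys rig's speaker, reward volume and spout position against the training rig, as a mismatch could explain both patterns. Give the lickers longer false alarm timeouts, and the quitters shorter sessions, a few free rewards and slack in the cords.

For all seven, add rig, cords, harder tones and laser one at a time, requiring two days above d-prime 1.5 on control trials at each step. Keep hard tones to about 20% of trials.

If that fails, check light-off recordings for new bursting and weakened tone responses, and lower the power if you find them. Strong interneuron silencing may disrupt cortex lastingly, though this varies between labs.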